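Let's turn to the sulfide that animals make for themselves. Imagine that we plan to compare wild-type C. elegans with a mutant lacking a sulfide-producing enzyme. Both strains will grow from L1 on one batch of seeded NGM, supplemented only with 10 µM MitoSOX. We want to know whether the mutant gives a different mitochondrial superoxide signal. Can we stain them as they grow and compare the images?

Yes, we can. Hearing sulfide and MitoSOX together, some of you will remember that the donor sodium GYY4137 can quench this dye when they share a growth plate. Worms from such plates may be barely visible, and their darkness cannot establish that superoxide is low. That is why we test a new compound with the dye on worm-free plates before combining them in an experiment.

Now look at what goes into our agar. We have added no donor or other treatment compound. Our variable is a gene, and both strains receive the same dye on the same batch of plates. A worm-free comparison would simply set two identical plates side by side.

So we follow the ordinary procedure. Work out the dye concentration using the full volume of agar, and raise both strains at 20 °C until each reaches young adulthood. Give them an hour on food without dye to empty it from the gut. Then photograph the terminal pharyngeal bulb with the same exposure throughout, subtract background, and compare the strains as usual.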